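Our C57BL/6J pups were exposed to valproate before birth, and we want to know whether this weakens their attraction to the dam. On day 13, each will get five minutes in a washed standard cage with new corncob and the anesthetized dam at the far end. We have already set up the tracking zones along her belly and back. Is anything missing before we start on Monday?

Yes, the floor needs some home odor. The dam's scent alone may leave most pups frozen on new corncob, and any effect of valproate on fear could then pass for altered attraction.

Save each litter's dirty bedding. For each pup, blend 30 cc of its own litter's supply into 100 cc of clean corncob and level it across a cleaned, dried cage, leaving no patch to lure the pup aside. These amounts are workable but have not been shown to be optimal, so check beforehand that unexposed pups move off and arrive.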